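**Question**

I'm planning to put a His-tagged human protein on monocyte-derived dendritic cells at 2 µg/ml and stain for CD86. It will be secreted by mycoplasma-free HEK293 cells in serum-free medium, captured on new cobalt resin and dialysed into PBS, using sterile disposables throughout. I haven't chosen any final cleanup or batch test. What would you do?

**Best answer**

Ask first whether a narrow batch test would be vouching for cells with much broader senses, because anything outside its range gets a false pass. That happens with protein from "endotoxin-free" E. coli. Host contaminants, probably lipoproteins, escape TLR4 tests yet stimulate immune cells, so those preparations still need polymyxin B resin and checking on CD14-rich monocytic reporters.

However, those contaminants come from the bacterial host, and your process has none. HEK293 cells don't make bacterial lipoproteins, and new resin brings no residue from earlier lysates.

Use endotoxin-free buffers, sterile-filter, and run an ordinary endotoxin test for anything picked up in handling. If it passes, freeze aliquots and run your experiment with its normal buffer control.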